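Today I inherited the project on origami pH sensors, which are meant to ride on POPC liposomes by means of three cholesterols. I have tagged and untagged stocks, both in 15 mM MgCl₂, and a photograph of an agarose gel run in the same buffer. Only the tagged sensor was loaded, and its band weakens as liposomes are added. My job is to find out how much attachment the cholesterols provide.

What else could weaken that band? Magnesium can bridge DNA to phosphatidylcholine, so the photograph may exaggerate anchoring. I could add NaCl to the tubes, but it would disperse in the wells, where magnesium could make the DNA stick again. I therefore need magnesium out of the sensors, liposomes, gel and tank.

To keep the sensors folded, I will move both stocks into 50 mM HEPES, 500 mM NaCl, pH 7.6, with five 400 µL washes on a 100 kDa filter. Diluting could leave too much magnesium. Fresh liposomes will go in that buffer too.

After an hour with 0–500 µM lipid, I will run everything on 1.5% agarose in plain 0.5× TAE, at 65 V for 90 minutes in ice water. The bound fraction is one minus the ratio of free-band intensity with lipid to that without.

Other groups' results are mixed, so I must image the exchanged sensors and see whether the untagged version stays unshifted at 500 µM POPC. If folding suffers, I will try more NaCl first and repeat that control.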